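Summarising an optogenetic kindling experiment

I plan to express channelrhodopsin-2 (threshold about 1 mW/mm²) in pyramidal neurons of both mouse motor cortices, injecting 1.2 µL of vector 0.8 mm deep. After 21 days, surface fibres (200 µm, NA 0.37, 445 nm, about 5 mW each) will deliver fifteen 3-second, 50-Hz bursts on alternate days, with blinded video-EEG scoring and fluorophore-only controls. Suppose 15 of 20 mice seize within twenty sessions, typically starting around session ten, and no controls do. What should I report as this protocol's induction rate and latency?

If the reported figures proved misleading despite clean controls, the likeliest unseen step would be light delivery. Fluorophore-only mice test whether surgery, light and heating cause seizures, but cannot show whether opsin-expressing neurons received enough light. Poor penetration could make the five non-responders delivery failures and lengthen latency in the rest.

For that to dominate, irradiance would have to fall below threshold across most of the transduced tissue. Five milliwatts through a 200 µm core gives about 160 mW/mm² at the tip, allowing a 160-fold loss. Rough estimates for spreading, scattering and absorption leave 5 to 10 mW/mm² at 0.4 mm and around 1 mW/mm² at 0.8 mm. The deepest cells are therefore marginal, but a 1.2 µL injection should spread well into the illuminated upper layers. Deep pyramidal neurons also extend opsin-bearing dendrites towards the surface and receive excitation from layers 2/3. Kindling needs a sufficiently large driven population, which is very likely here. Seizures in 15 mice and no controls support this, and any remaining variation in recruitment is part of the protocol's real performance.

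A smaller risk lies in summarising latency. The five seizure-free mice are censored at session twenty, so dropping them understates the cohort's median, while counting them as seizing at twenty invents events. The effect should be modest, since the cohort median is the tenth onset and the responders' median is the eighth.

The report should give an induction rate of 75% within twenty sessions (15 of 20, 95% confidence interval roughly 53 to 89%), against none in controls. Latency to first evoked seizure is about ten sessions among responders, roughly 18 days after the first stimulation or 39 days after injection. The observed range and a Kaplan-Meier curve including all twenty mice should accompany these figures, which need no correction for light penetration.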